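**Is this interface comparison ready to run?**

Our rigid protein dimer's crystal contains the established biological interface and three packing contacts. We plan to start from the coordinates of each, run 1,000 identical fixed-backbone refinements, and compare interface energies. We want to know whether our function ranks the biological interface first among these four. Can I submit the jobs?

**Best answer**

Yes, and here is why a familiar objection doesn't apply. Comparing a relaxed native with alternatives can be unfair when only the native begins in its own energy well. Short searches rarely locate the other wells, which is how random-start docking can leave deeper false funnels hidden and pass a poor function.

That problem requires competitors that still have to be discovered. Your question covers four known arrangements, and each gets the same head start from its own coordinates. Nothing on the list can be missed. Run the refinements as planned, calculate each interface energy as complex minus separated partners, and report the ranking of the four.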